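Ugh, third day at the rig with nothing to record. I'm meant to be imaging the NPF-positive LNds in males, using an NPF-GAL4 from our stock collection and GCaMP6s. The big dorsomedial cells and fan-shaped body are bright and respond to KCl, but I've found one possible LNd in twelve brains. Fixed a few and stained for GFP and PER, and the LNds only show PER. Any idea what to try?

Your driver is the likely problem. PER-positive LNds without GFP after staining mean there's little or no GCaMP in them, so I'd pause the rig work.

Check the stock's origin, since NPF-GAL4 lines differ in coverage. Cross it and an independent line, ideally a T2A knock-in, to a strong GFP reporter, then stain males for GFP, PER and NPF around ZT23. Expect about three NPF-positive LNds per side. NPF without GFP confirms a driver gap, while faint GFP makes two copies of GCaMP worth trying.

Set up DvPdf-GAL4 or Clk856-GAL4 with GCaMP6s now as your fallback, and identify the recorded LNds by NPF staining afterwards. Adding tdTomato will help you find them, because resting GCaMP6s is dim.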